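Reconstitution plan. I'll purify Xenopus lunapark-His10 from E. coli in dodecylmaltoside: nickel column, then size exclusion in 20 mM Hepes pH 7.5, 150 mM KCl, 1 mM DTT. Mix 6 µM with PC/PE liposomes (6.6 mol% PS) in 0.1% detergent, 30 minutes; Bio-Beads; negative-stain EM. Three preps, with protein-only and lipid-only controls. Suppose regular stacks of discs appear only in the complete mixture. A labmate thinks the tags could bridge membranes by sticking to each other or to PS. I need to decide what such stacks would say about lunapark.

Let's start with why we usually leave a His tag on. The habit comes from soluble proteins, where we rely on the tag being small, nearly uncharged and free of metal, with few other tags nearby. Here we crowd many tags onto a membrane, so weak contacts could add up, and neither control tests that.

Could they bind PS? With a histidine pKa around 6 to 6.5, we get roughly one positive charge or less per tag at pH 7.5. The membrane has only 6.6% PS, and 150 mM KCl screens charges over about 0.8 nm. For strong bridging we would want lower pH, lower salt or much more anionic lipid.

Could they bind each other? The credible route is through nickel leached from the column. We would need enough to link a good share of the tags, so roughly micromolar metal. Some could remain bound, but elution with imidazole competes for it, size exclusion removes free metal, and DTT competes for the remainder. We add neither metal nor chelating lipid. Extensive cross-linking should also show up as aggregation during size exclusion, assuming we keep dodecylmaltoside in that buffer, as the protein needs.

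Negative stain, for its part, relies on particles surviving drying, and liposomes can collapse and pile up. But regular discs with a constant gap, absent from lipid alone, fit a protein spacer much better than random collapse.

So we would read the stacks as evidence that lunapark reshapes these membranes into discs and tethers them, most likely through contacts between its cytosolic domains. Tag bridging is unlikely, and the plan can go ahead. A tag-cleaved preparation would answer your labmate more cleanly than EDTA, which could disturb lunapark's zinc finger. The conclusion concerns purified lunapark at high density and would not establish that it builds such stacks in cells.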